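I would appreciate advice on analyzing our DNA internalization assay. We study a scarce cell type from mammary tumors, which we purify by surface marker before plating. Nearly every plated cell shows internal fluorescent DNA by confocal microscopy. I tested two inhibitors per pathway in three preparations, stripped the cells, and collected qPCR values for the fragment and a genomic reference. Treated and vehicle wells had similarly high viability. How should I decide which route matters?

A standard relative quantification will serve you well. Inhibitor assays can become misleading when a handful of cells take up DNA amid a large inactive majority, because slight membrane damage in that majority supplies enough DNA to hide inhibition. Your cells are scarce in the tumor, but almost everything in the assayed wells takes up DNA. With viability also holding steady, that amplification does not apply, and you need no additional sorting or special leakage titration.

For each well, subtract the reference Ct from the fragment Ct. Subtract the corresponding vehicle value from the same preparation to obtain ΔΔCt. Provided both assays amplify with close to 100% efficiency, relative uptake is 2 raised to the power of −ΔΔCt. Average technical replicates first, treat the three preparations as your independent observations, and calculate uncertainty on the Ct scale.

Favor a route when both of its inhibitors reduce uptake consistently across preparations. If the pair disagrees, leave that pathway unresolved and follow up with a knockdown, since these drugs are imperfectly specific.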